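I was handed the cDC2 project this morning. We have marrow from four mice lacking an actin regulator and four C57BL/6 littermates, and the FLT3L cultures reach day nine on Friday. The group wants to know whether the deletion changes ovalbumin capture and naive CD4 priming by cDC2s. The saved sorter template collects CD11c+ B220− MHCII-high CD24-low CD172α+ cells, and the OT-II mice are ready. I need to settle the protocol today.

My first concern is what that template collects. Half or more could be CD115+ CX3CR1+ DC-lineage precursors, which take up far more protein than cDC2s but prime poorly. If the deletion merely changes their share, I could mistake that for altered cDC2 function. They express MHCII and Zbtb46, so neither proves purity, and I cannot count on a monocyte exclusion to remove them. Picking CD83-negative cells alone would enrich them.

1. I will stain for viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, leaving a channel for ovalbumin. Staining stays cold because CD115 is labile.

2. I will gate live singlets, apply the saved gates, and plot CD115 against CX3CR1 using fluorescence-minus-one controls. This is the step that matters most. Double-negative cells are my cDC2s, and I will keep double-positive cells for comparison.

3. I will split the cDC2s into CD83− immature and CD83+ mature cells and record all three frequencies for every mouse and condition. Any later overnight LPS treatment would shift them towards mature cells.

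4. For capture, I will give fluorescent ovalbumin for one hour at 37°C and 4°C and compare genotypes within each subset.

5. For priming, I will pulse cultures with 100 µg/mL ovalbumin for 30 minutes, wash, sort, and titrate each subset against 25,000 naive OT-II cells for three to five days. I will track survival, since precursor death may contribute to weak priming.

I expect control cDC2s to show modest uptake, strong priming, and clusters with dendrites after a night in culture, so dim ovalbumin will not worry me. The evidence on proportions is narrow, which is why I need my own counts. Any older data collected without CD115 or CX3CR1 will be labelled "cDC2-gated cells".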